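What happens to an error in something that a fit cannot adjust? In dating an evolutionary tree, the root is sometimes chosen by regression and then frozen. If it is misplaced, branch durations must stretch or shrink against the evidence of their mutations, and a correct clock model can fail its checks.

In counting the virus genomes that found a plant cell's infection, two fluorescent tags are often presumed equally represented. When they are not, fewer cells show both, and the count comes out low. Each time, the error moves into the adjustable quantities.

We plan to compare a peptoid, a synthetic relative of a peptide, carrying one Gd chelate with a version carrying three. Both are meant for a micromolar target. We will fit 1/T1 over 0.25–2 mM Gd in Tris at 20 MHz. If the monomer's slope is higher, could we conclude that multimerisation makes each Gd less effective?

We could not yet. Constancy of r1 is our frozen root or presumed share, and the slope must absorb any departure. Peptide monomers can double their r1 between 0.02 and 2 mM, apparently by self-association. Peptoids may or may not follow, but if this one does, its lead could vanish on dilution, and we might abandon the better design. Freeing the assumption here takes additional samples as well as reanalysis.

1. Prepare both compounds at eight concentrations spanning 0.02–2.5 mM from Gd-assayed stocks.
2. Replicate the buffer and the most dilute samples.
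3. Obtain each sample's r1 by dividing its rate above buffer by its concentration.
4. Quote one relaxivity only for a compound whose values are constant. Otherwise report the curve, and rank the compounds at the lowest reliable concentration.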